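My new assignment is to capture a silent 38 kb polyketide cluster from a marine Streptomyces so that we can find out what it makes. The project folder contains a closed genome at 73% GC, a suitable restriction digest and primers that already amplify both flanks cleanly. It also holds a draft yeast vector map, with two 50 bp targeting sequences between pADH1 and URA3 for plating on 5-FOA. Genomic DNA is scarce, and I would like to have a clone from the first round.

What stands out is that just 50 bp per side must retrieve a very GC-rich target from a whole genome. Such hooks sometimes succeed, but I cannot afford repeated blanks. Nor can I stretch them where they sit, since URA3 expression tolerates only about 130 bp there. Giving up counter-selection would bury me in recircularized vector.

Since the flanks amplify, I can make kilobase arms and move them outward, one ahead of pADH1 and one beyond URA3. Only a brief PmeI linker stays in the middle. Simple rejoining then means death on 5-FOA, while capture evicts the whole cassette.

Before assembly, I need to check that PmeI is otherwise absent, that the backbone retains no old cassette, and that the arms follow the chromosome's arrangement within my fragment. I also want the edge genes' upstream DNA intact.

One spheroplast transformation will take 2–4 µg of my digest and 0.1–0.2 µg of linearized construct, under backbone selection plus 1 mg/ml 5-FOA. The design's track record is short, so I will trust a clone only after it passes left, middle and right PCRs and restriction analysis.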